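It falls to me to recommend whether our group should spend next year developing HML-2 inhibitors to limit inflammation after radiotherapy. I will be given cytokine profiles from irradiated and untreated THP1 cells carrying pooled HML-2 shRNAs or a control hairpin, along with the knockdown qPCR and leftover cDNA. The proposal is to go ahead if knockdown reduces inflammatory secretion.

That investment assumes HML-2 is the family that matters, and these data cannot show it. At least one HML-2 pool depletes other endogenous retrovirus families in THP1 while appearing specific in a sequence search. If ours does too, we could spend a year on the wrong target.

The leftover cDNA is therefore my priority. I'll assay five or so other expressed families, reaching beyond close relatives to ones such as HERV9NC and HERV4. I need three biological replicates of knockdown and control under both conditions, primers that won't amplify HML-2, and matching samples prepared without reverse transcriptase.

Should anything else be down, I'll ask for separate lines for each hairpin. If one spares those families and silences HML-2 just as well, we'll replace the other and repeat the cytokine measurements.

I'll back the project if secretion falls with a knockdown whose confidence intervals rule out meaningful losses across my panel. If several families keep falling together, I'll report exactly that and advise against committing the year to HML-2 on this evidence.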